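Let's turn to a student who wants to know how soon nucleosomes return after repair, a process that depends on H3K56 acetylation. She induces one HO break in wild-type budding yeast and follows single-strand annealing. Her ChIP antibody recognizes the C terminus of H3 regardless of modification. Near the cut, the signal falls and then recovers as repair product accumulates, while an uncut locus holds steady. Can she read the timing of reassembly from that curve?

Yes, she can. You would worry if she were detecting new histones through their K56 acetyl group, because sirtuins appear to remove it so quickly that seeing a rise takes nicotinamide. But recall what her antibody binds. A deposited H3 molecule is counted whether or not it has lost that acetyl group, so deacetylation hides nothing and she needs no inhibitor. She calculates H3 IP/input near the break, divides by the control locus value, and scales to the uncut sample. Plotted beside the repair curve, that recovery gives her the timing.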